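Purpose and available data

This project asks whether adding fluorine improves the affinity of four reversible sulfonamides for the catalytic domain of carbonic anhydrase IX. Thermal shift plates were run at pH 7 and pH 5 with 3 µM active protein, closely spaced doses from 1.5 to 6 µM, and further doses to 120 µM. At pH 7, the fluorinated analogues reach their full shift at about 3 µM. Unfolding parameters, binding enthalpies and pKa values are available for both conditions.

Primary analysis. Titrations that continue upward after saturation will be fitted whole. Those that level off at one equivalent will be constrained through the zero-dose Tm (T₀) and the earliest saturated dose, with the remainder displayed unfitted. At a given Tm, inferred Kd is proportional to free ligand, so including the plateau would penalize our strongest compounds.

Model. Total ligand and protein will be related, in molar and kelvin units, by Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]. The unfolding constant Ku will come from the Gibbs–Helmholtz equation, using each buffer's T₀ and fixed unfolding enthalpy and heat capacity change. Kd will be brought to 37 °C with the van 't Hoff equation and the binding enthalpy.

Acceptance. For each pH, we will compute Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))], where pKs and pKz describe the sulfonamide and zinc-bound water. Pairs differing by more than about twofold will be labeled unconfirmed.

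Limitations. Evidence for anchoring is narrow, and agreement shows only consistency. We will therefore also run titration calorimetry at pH 10, where binding should be nanomolar.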